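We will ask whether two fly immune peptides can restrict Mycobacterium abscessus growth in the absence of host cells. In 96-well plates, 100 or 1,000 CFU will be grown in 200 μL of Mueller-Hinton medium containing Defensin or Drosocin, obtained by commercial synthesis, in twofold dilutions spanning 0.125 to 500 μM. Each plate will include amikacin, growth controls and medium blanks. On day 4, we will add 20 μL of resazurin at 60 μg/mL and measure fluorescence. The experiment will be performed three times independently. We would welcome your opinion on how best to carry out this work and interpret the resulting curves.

The design is suitable and should show whether either peptide restricts growth directly. Four days allows this rapidly growing mycobacterium to multiply extensively from either inoculum, and the controls define both ends of the assay.

The point I would consider is whether synthetic peptides represent the natural ones. Defensin has three disulfide bonds, and native Drosocin carries a sugar on threonine that improves its potency. These are matters to specify when ordering: request folded Defensin and record which Drosocin you receive. With a roughly 4,000-fold range reaching 500 μM, a severalfold loss of potency would shift the curve but is unlikely to hide activity at physiological concentrations.

Prepare dilutions in low-binding plastic, disperse bacterial clumps, plate the inocula to confirm their size, and fill the outer wells with water to limit evaporation. Use the same resazurin incubation throughout, reading at about 560 nm excitation and 590 nm emission before the growth controls plateau.

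Subtract the blanks, express fluorescence relative to the matching growth control, and plot each inoculum separately against log concentration. Report the lowest concentration giving at least 90% inhibition, and fit an IC50 only where the curve supports one.

A reproducible decline means direct inhibition, and plating those wells will distinguish killing from stasis. Inhibition only at hundreds of micromolar indicates weak activity. A flat curve, with amikacin working, means that the peptide as tested does not restrict growth in this medium.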